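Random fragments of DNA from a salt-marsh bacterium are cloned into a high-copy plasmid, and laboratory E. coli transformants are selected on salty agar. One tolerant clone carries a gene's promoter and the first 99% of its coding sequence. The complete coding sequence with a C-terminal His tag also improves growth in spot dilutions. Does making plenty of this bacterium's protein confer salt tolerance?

Answering yes would assign a function to a protein that nobody has tested. Consider how each product arises.

Fragmentation ignores gene boundaries, and ribosomes ignore cloning junctions. If the native protein has N residues, the break removes d, and the junction and vector encode v before a stop, the library product has N − d + v residues. A tag and linker of t residues give N + t.

Both constructs therefore combine abundant protein with a changed C terminus. Their agreement cannot separate these causes, and an empty vector removes both at once. Separation requires a construct with d = v = t = 0.

So sequence both junctions and translate to find d and v. Then clone the complete, untagged gene with its native flanking regulatory regions into the same plasmid. Spot it with both earlier clones and empty vector on one salty plate. Comparable growth supports a role for the normal protein. Otherwise, test a rebuilt library allele and an unrelated tail, keeping the flanks identical.

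This argument shows that the error is possible, but gives no estimate of its frequency.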